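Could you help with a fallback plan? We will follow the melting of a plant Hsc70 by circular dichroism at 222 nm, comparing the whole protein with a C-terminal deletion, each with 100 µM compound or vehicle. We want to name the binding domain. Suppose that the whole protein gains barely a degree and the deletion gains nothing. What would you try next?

Before chasing a larger signal, notice that your samples differ by an entire dose of material. An instrument can respond to something simply being there. Live yeast, even harmless ones, increase the electrical resistance of a gut cell layer, possibly by lying on it, and so suggest a sealing that need not have occurred.

Your compound might likewise cling loosely, probably to hydrophobic patches that the deletion removes, leading you to place a pocket there wrongly.

A detergent can reproduce your supposed pattern on Hsp70, so it is insufficient evidence of a site. Not every lab sees the same behaviour, and your protein needs its own check. Melt both constructs with 100 µM CHAPS in matched vehicle, and compare the size and direction of the shifts, which may be downward. Next, seek saturation by surface plasmon resonance, using a twofold series from roughly 200 µM if solubility allows. Name the domain only if binding levels off with sensible stoichiometry and the construct comparison supports it.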